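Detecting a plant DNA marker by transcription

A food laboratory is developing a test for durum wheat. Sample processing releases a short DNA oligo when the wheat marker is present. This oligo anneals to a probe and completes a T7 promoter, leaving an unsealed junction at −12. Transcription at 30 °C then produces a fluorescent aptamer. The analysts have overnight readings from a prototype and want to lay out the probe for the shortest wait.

The usual layout keeps the template strand whole because the polymerase reads it, but this puts the nick in the non-template strand, where it slows transcription. Expect roughly half the early signal slope, a loss that saturated overnight readings conceal.

Instead, run one unbroken non-template strand through the docking arm, promoter and aptamer region. End the template strand at −12, and let the released oligo supply the rest. This should approach intact-promoter speed. The size of the gain is uncertain, so compare early slopes for both layouts and an intact control under identical conditions.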